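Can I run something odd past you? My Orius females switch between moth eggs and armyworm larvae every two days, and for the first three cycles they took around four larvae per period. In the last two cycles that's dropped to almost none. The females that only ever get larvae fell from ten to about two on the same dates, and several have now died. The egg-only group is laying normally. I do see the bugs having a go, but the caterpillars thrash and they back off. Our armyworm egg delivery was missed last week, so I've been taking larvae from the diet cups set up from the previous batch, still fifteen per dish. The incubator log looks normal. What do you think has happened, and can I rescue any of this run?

Your caterpillars have almost certainly outgrown the bugs. Orius mainly take first and early second instar armyworms, and after a week or more on diet yours could be third instars, big enough to fight them off. That explains the thrashing and the simultaneous drop in both groups. The larvae-only females are probably starving, while the alternating ones get by on eggs. Normal laying in the egg-only group argues against ageing or an incubator problem.

To confirm it, compare head capsule widths with hatchlings or published values for your species. Then offer a few spare females either larvae under 24 hours old or the current ones overnight. If they kill only the hatchlings, you have your answer. Should your trial females refuse hatchlings too, they are probably too weak to continue.

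Stop using the large larvae today, and ask for an urgent egg shipment or borrow from a nearby colony. Eggs hatch in roughly two to four days at 25 to 27 °C. Runts from the cups are a poor substitute, as they still differ in age and feeding history. If you cannot get hatchlings within a day, I would end the trial and return the survivors to moth eggs.

The first three cycles are usable as a shorter experiment, provided they predate the switch to older larvae. Cut all groups at that same date, and report the later cycles separately as a protocol deviation. For survival, censor females alive at the cutoff, since later deaths do not reflect the intended diet. You can follow recovery as an exploratory result, but starvation affects subsequent laying, so lifetime fecundity and longevity need a fresh run with new females in all three groups.

Next time, specify larvae under 24 hours old, replace them daily and include a few predator-free dishes to measure cannibalism and background deaths. Overlap your orders, and hold part of each egg batch at about 15 °C for a few days to stagger hatching.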